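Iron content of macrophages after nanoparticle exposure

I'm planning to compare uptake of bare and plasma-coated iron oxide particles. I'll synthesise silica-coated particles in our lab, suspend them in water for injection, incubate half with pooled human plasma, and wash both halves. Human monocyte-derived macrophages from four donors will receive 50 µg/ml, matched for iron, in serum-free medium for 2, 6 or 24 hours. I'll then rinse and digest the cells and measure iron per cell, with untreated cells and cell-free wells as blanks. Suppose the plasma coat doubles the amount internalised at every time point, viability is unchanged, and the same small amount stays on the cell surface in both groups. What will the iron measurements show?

Particles made in the lab can carry endotoxin even when suspended in water for injection, and macrophages respond to very little of it. That would matter greatly if you were attributing cytokine release to the particles. Here, however, both halves come from one batch, viability is unchanged, and the readout is iron. Endotoxin contributes no meaningful iron, and any effect of activation on uptake is already included in the doubling you have supposed, so it does not change the prediction.

The cells given plasma-coated particles will contain about twice as much particle-derived iron at 2, 6 and 24 hours, after subtracting the untreated-cell and cell-free blanks. Digestion measures internal and surface-bound iron together, so the shared surface amount will pull the ratio slightly below two. For example, 10 internal units plus 1 on the surface would become 20 plus 1, a ratio of about 1.9.

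Absolute iron per cell will probably rise with time and vary among donors, but within each donor the coated group should stay close to double.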